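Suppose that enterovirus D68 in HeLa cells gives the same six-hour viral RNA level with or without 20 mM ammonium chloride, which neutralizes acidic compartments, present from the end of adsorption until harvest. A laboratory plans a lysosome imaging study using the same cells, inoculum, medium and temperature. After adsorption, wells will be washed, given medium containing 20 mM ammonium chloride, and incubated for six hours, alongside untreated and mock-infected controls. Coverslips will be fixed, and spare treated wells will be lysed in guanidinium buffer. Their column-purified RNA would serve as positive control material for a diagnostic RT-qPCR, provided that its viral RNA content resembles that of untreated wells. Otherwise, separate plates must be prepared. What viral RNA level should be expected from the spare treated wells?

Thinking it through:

Ammonium chloride can block viruses that need acidic endosomes to uncoat, and enterovirus D68 is acid sensitive, so timing is the first thing to examine. If the unchanged RNA level had come from adding the drug after entry was complete, it would say little about earlier treatment. But your comparison had the drug present from the end of adsorption until harvest, which is exactly the window planned for imaging. The cells, inoculum, medium, temperature and concentration also match. Whatever the drug does to entry or replication is therefore already included in that six-hour result.

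You might next wonder about the lysosomes, which will probably swell as the weak base accumulates in them. The treated coverslips could look strikingly different from the controls, and virion maturation or release might change as well. However, the same changes would have occurred in the original comparison. RT-qPCR counts target RNA whether or not it sits in an infectious particle, so altered cell appearance or infectivity gives you no reason to predict fewer copies.

Carryover into the assay is another possibility, since enough extra salt can disturb reverse transcription or amplification. Here, any residual medium is mixed into guanidinium buffer whose salt concentration is in the molar range, around a hundred times your 20 mM or more. That buffer overwhelms any effect of the ammonium chloride on lysis and inactivates ribonucleases. The RNA then binds to the column while small, soluble ions wash through, so the eluates from treated and untreated wells should amplify alike. Fixation cannot damage this RNA either, because only the coverslips are fixed and your spare wells are lysed directly.

You should expect about the same viral RNA level as in untreated infected wells, within ordinary variation between wells and extractions. I am confident of that because the conditions match those of the result you were given. Use the spare treated wells for the positive control as planned, with no separate plates.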